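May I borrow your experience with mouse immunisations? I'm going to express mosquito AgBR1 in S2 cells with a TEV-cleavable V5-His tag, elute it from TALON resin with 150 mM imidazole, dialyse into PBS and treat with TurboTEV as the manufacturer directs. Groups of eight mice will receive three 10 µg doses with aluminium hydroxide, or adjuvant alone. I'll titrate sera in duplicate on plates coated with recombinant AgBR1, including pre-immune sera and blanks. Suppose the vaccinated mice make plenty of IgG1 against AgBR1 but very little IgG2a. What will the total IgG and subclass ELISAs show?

I'll start with what goes into each mouse. AgBR1 is roughly 50 kDa and the V5-His tag roughly 3 kDa, so a 10 µg dose contains about 0.6 µg of tag. If cleavage were incomplete, some antibodies could recognize that tag and bind any left on the coating antigen. With a rough guess of 10% uncut, only about 60 ng per dose would remain attached, and the freed peptide is a poor immunogen alone. V5 can raise antibodies, but to change the reading they would have to rival the response to an entire foreign protein, which we are supposing is strong. I think that unlikely, particularly as dialysis removes nearly all the imidazole before digestion.

Next I notice that no step removes the protease. At a typical ratio of about 1:100 by mass, each dose carries roughly 0.1 µg. That could raise some antibody, but the same preparation on a plate would offer only about 1 ng of protease beside 100 ng of AgBR1. I would expect a minor contribution, with no reason for it to reverse the subclass pattern. Passing the digest back over TALON would remove the His-tagged protease, free tag and uncut protein together.

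Finally, could the plate run out of antigen? A 100 ng coat is about 2 pmol at most, while 100 µl of a 1:100 dilution of strong serum might hold roughly 1 to 10 pmol of specific antibody. The first wells may therefore saturate, and IgG1 could crowd out scarce IgG2a there, but titration relieves both effects.

I expect high total IgG and high IgG1 titres in vaccinated mice, with similar curves and endpoints roughly in the range of 1:10,000 to 1:1,000,000. IgG2a should be low or near background, and adjuvant-only and pre-immune sera should sit near the blanks. That is the usual IgG1-dominated response to alum, although different secondary antibodies mean the titre ratio isn't an exact concentration ratio.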